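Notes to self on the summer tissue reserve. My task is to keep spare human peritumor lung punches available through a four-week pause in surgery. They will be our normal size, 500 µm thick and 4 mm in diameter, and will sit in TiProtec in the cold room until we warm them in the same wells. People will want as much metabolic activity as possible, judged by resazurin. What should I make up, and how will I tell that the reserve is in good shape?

My habit would be to mix complete TiProtec and trust a good live/dead image, but that would cost me most of the signal I could have kept. After three to four weeks of cold storage and rewarming in the same solution, the iron chelators lower Alamar Blue activity in human lung punches severalfold. The images can look alike regardless, and a two-week trial would not warn me either.

So deferoxamine and LK 614 both stay out. I should then keep around half of fresh activity. Whether the higher reading means better tissue is unsettled, since the chelators might deplete needed iron or merely suppress dye reduction reversibly.

I need readings before and after storage, the first following an overnight rest in medium. Each time, I'll shake triplicate punches separately for 2 h at 37 °C in 445 µL warm phenol-red-free DMEM/F-12 with 5 µL Alamar Blue. I'll read at 560/590 nm, subtract blanks, and express the final value against baseline.

The reserve goes into 500 µL portions of chelator-free TiProtec with 1% penicillin/streptomycin, stays untouched at 4 °C, and gets 3 h at 37 °C in those wells on day 28.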